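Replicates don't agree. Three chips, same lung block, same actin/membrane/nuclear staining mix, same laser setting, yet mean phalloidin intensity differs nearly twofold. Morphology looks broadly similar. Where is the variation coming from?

My best bet is the excitation reaching each section. The same laser setting doesn't give the same evanescent intensity on different chips, and a twofold spread is quite plausible with nothing wrong in the tissue.

1. Coupling and waveguide losses differ. Facet quality, alignment, waveguide width and tissue lying upstream all change the local power. Clean the facets, optimise coupling for each wavelength, and use the same width and a similar distance from the input. Average over the same mode scan each time.
2. Section contact varies. The field reaches only about 100 to 150 nm, so a slight gap or residual embedding medium costs a lot of signal. Standardise pickup, washing and mounting medium, and exclude folded or lifted areas.
3. Staining or bleaching differs. A shared mix doesn't control for evaporation, wash times or the delay before imaging, and phalloidin gradually dissociates. Stain together in a humid box, image after the same interval, and align away from the fields you'll measure.
4. The fields contain different tissue. Airway and vascular smooth muscle are far brighter than alveolar wall, and airspace lowers the mean. Subtract background and measure matched compartments within a tissue mask.
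5. The mix adds false signal. If your membrane dye is CellMask, combining it with phalloidin can leave bright spots of actin label on the waveguide and inflate the mean by an uncertain amount. Check bare chip beside each section. If it's spotty, exclude the spots and quantify on phalloidin-only sections next time, with CellMask on a separate chip.

The quickest test is to image the same regions by epifluorescence through the top objective, at fixed settings. If the chips now agree, the cause is probably coupling or contact. Uncouple and recouple one chip three times to see how much alignment alone contributes, and look for patches that are dark only in TIRF, which indicate poor contact. If they still differ in epifluorescence, look at staining, section thickness and field selection. Your existing images help too, since all three channels shifting together suggests optics or contact.

For the next run, add sparse fluorescent beads beside each section and normalise to their median in the phalloidin channel. Put the conditions you're comparing on the same chip where possible. If the spread persists, quantify intensity by confocal and use the chips for structure.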